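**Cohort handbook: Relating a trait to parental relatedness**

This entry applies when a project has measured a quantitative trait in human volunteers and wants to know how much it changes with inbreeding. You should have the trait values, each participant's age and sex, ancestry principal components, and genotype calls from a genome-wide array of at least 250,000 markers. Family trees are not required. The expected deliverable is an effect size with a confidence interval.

1. **Choose F_ROH, the genome fraction in runs of homozygosity (ROH) over 1.5 Mb.** This decision matters most. Such runs are identical by descent and expose the rare recessives thought to drive inbreeding depression. The convenient F_UNI also counts chance homozygosity at common SNPs, which shrinks its slope to about var(F_ROH)/var(F_UNI) of the F_ROH slope. The bias is greatest in outbred cohorts and persists at any sample size.

2. **Clean the autosomal calls separately for each ancestry and array.** Exclude SNPs with minor allele frequency under 5%, and SNPs or participants missing over 3% of calls. Neither impute nor prune for linkage disequilibrium, because the settings assume unpruned array calls.

3. **Call runs in PLINK.** These options tolerate occasional genotyping errors.

   ```
   --homozyg --homozyg-window-snp 50 --homozyg-snp 50
   --homozyg-kb 1500 --homozyg-gap 1000 --homozyg-density 50
   --homozyg-window-missing 5 --homozyg-window-het 1
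   ```

4. **Divide summed kilobases by 3,000,000.** This converts each participant's total into F_ROH.

5. **Regress the trait on F_ROH, age, sex and ten or more principal components.** The components limit confounding by ancestry. Report the slope, and multiply it by 0.0625 for offspring of first cousins. Its standard error is near residual SD/(√N × SD(F_ROH)), so even large outbred samples can be imprecise.

6. **Verify the choice, because evidence from other labs is mixed.** Calculate F_UNI with `--ibc`, compare its attenuation with the variance ratio, and fit both estimators jointly. F_ROH should prevail if causal variants are rare. F_UNI may be better if they are common.

7. **Locate the signal.** Jointly fit 1.5–5 Mb runs, longer runs and outside homozygosity (approximately the `--het` coefficient minus F_ROH). Expect similar run slopes and little outside. An effect restricted to longer runs may reflect social circumstances.

8. **Probe the model's assumptions.** Inspect linearity across F_ROH bins, and test adjustment for religiosity and education, although inbreeding may influence education. With very many siblings, regress within-family trait deviations on F_ROH deviations to remove shared background.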